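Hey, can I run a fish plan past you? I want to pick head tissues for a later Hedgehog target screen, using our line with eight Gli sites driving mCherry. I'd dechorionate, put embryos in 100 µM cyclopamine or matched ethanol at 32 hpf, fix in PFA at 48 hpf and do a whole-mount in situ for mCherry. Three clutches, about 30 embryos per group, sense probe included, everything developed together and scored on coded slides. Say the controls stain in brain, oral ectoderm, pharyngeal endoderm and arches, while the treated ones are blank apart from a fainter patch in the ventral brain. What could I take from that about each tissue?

You could take it that reporter expression in all four tissues depends on Smoothened signalling between 32 and 48 hpf. It falls below detection in oral ectoderm, pharyngeal endoderm, arches and most of the brain, and is reduced ventrally.

I did wonder whether mCherry mRNA made before 32 hpf could survive and pass for continuing Gli activity. But you're staining the transcript, which is much shorter-lived than the protein. With a half-life of roughly two to three hours, 16 hours would leave a few percent at most, and the blank tissues indicate that it clears in time. Carryover also only adds signal, so it can't produce the losses you're using to choose tissues. A trace could contribute in the ventral brain, which lies beside the Shh source and should start highest, but slightly incomplete inhibition would look the same, and either way that region has responded.

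The straightforward reading holds. Take all four into the screen, scoring the ventral brain as reduced and the rest as lost.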